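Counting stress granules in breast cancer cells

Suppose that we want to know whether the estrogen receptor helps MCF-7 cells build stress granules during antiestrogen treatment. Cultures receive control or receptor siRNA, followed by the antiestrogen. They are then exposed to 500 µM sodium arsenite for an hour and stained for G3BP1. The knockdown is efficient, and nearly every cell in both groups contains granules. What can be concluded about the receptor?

Very little can be concluded yet, because severe stress can override a supporting factor. Blocking a hormone pathway can lower the threshold for assembly, so the receptor should be tested where drug and mild stress are both needed, often at about one twenty-fifth of this dose.

1. Give control-siRNA cells antiestrogen or vehicle for 24 hours, then 0, 10, 20, 50 or 100 µM arsenite for 60 minutes.
2. Select the lowest dose that produces clear granules with the drug while each treatment alone stays at background. A half-maximal dose in vehicle would be too strong.
3. At the selected dose, compare drug-treated knockdown and control wells fixed at 30, 60 and 75 minutes. Late fixation alone lets slow cells catch up unnoticed.
4. Verify that G3BP1, YTHDF3, YB-1 and CAPRIN1 levels are unchanged.

An early deficit that later closes means that assembly is delayed, and does not make the receptor essential. These numbers rest on narrow evidence from prostate cells, so adjust the times to your controls and confirm with an independent siRNA.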